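Does one peak mean one protein? An antibody fragment purified from bovine plasma can leave a sizing column as a symmetrical peak that also holds bovine light chains of similar size. Only a finer gel exposes them. Whatever shares the selected property gets counted as product.

**Exercise.**

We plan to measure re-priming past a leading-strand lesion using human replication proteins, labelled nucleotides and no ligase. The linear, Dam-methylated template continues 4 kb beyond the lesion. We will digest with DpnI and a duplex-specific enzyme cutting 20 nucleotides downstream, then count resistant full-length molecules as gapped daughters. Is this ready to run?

**Solution.** Identity rests on one property, so anything sharing it inflates the count. The resistant band corresponds to the peak, and lagging-strand daughters may be its light chains. With yeast proteins, some survive this cut for unknown reasons. Suspect the same overestimate with human proteins.

First stagger three different sites from about 20 to 85 nucleotides, since yeast re-priming gaps can extend farther still. Digest with one, two or all three enzymes, and run native then denaturing gels. Choose the shortest window that removes Okazaki fragments but retains stalled and restart strands. A distant cut cannot replace this inspection, because both daughters are duplex there.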